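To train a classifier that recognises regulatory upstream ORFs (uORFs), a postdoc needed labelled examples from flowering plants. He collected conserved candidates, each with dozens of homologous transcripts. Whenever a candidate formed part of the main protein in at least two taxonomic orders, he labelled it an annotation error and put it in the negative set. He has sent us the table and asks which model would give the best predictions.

Treating fusion in distant lineages as proof of misannotation is common, but it can teach any model that real regulators are negatives. Their genes can produce joined isoforms too, amounting to roughly one homologous transcript in four.

Relabel first. For families with ten or more transcripts, compute fused / (fused + separate). Check that established regulators score below the plant threshold of 0.3, and set aside candidates that reach it. Leave those slightly below it out of both training classes until tested, since neither frequency nor taxonomic spread can classify them.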